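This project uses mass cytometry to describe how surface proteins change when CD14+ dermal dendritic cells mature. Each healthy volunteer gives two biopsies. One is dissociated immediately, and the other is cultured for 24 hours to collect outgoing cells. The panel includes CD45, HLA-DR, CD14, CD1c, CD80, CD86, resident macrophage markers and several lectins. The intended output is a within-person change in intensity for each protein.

After excluding resident macrophages, we will calculate every paired difference within CD14+CD1c+ events, counting CD1c-dim cells as positive. Dissociation also releases CD14+CD1c− monocyte-derived macrophages that seldom leave cultured tissue. Summarizing all CD14+ events would misreport their absence as protein downregulation.

Those cells will be tabulated separately as a reference. Lectins, CD80 and CD86 will not define the gate, since they change with culture.

Published experience is mixed, so we will first dissociate some cultured biopsies and verify that the CD1c− subset is retained there and rare among outgoing cells.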